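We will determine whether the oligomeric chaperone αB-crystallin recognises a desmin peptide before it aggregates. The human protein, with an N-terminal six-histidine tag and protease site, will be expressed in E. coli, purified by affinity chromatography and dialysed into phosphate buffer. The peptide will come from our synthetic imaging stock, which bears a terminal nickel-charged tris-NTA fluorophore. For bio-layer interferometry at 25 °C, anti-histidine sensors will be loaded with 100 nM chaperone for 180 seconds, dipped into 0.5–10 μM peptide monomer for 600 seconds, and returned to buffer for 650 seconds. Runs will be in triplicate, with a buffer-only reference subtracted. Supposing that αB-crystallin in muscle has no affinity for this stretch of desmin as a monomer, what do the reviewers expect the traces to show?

Bio-layer interferometry reports material accumulating on the sensor, whichever part of the immobilised protein holds it. The difficulty here is that the two reagents carry a matched affinity pair. The chaperone retains its six-histidine tag, since no cleavage step is included and capture depends on it. The peptide carries nickel-charged tris-NTA, which is designed to bind that tag with roughly nanomolar affinity.

Capture will not mask all the tags. αB-crystallin forms oligomers of roughly 24 to 40 subunits, each tagged, and only a few tags per oligomer will be engaged by antibody. Many should remain available to peptide offered at 0.5–10 μM, far above the dissociation constant for this pairing. Phosphate buffer will not disrupt the interaction, and subtracting a buffer-only reference corrects drift without removing it. Triplicates will simply reproduce it.

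The applicants should use peptide without tris-NTA, or cleave the tag and immobilise the chaperone another way, such as by biotinylation. An unrelated histidine-tagged oligomer, or competition with EDTA, would reveal the contribution from the label. Peptide should also be run against unloaded sensors.

As the experiment stands, we expect convincing binding traces even though the native chaperone has no affinity for the monomer. The signal should rise faster at higher peptide concentrations, approach a similar plateau, and decay only slowly in buffer. This would be a false positive caused by tris-NTA binding to the histidine tags.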